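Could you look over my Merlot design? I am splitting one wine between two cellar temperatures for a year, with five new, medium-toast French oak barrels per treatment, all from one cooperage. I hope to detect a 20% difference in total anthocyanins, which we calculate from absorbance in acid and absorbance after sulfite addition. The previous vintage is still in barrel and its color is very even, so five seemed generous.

A nonsignificant result from this design could lead you to dismiss a real temperature effect. As pigment polymerizes, your assay's subtraction leaves a small, unstable remainder. Its between-barrel coefficient of variation (CV) can reach 30–50% while color intensity varies by only about 3%.

1. Sample your older barrels individually. Run each sample in triplicate by your current assay and by HPLC or the pH-differential assay. These alternatives may give CVs of 3–10%, but support is thin and the reason unknown, so check before switching.
2. Calculate each assay's CV from the barrel means.
3. For 80% power at 5% significance, allow 2 × (2.8 × CV/20)² barrels per treatment. A planning CV of 37% demands about 54. A CV of 10% gives four, which I would raise to six because the formula is optimistic for small groups.
4. If no assay makes the count affordable, accept lower sensitivity or consider whether polymeric pigments answer your question. Extra readings will barely help.

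At twelve months, report each treatment's actual CV and confidence interval.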